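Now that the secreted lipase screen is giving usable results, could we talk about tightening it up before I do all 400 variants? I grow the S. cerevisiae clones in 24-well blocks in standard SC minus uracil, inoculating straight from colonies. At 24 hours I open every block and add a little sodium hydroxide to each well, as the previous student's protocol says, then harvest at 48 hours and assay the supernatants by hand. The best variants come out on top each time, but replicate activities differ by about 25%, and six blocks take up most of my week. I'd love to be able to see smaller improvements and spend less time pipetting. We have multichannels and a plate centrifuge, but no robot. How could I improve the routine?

I'd first replace the sodium hydroxide step with buffered medium. It is presumably there because SC acidifies to around pH 3, which can damage secreted lipases, but dosing by hand adds both work and scatter. Try 100 mM MES at pH 6.2, filter sterilized, and check that it doesn't delay growth. If the harvest pH falls below about 5.5, use 2.5 g/L each of ammonium sulfate and urea in ammonium-free nitrogen base. Their effects on pH largely cancel, whereas urea alone can slow growth. Confirm the pH and lipase yield in your own blocks.

Next, stop inoculating from colonies, whose size and age vary. Grow 96-well precultures to saturation, freeze glycerol copies, and dilute 1:50 by multichannel into 96 deep-well blocks holding 500 µL per well. Use breathable seals and humidified shaking, about 300 rpm on a 25 to 50 mm orbit. Five blocks then cover the library with six parent and two empty-vector wells scattered across each. If your shaker can't keep the cells suspended, stay with 24 wells.

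At 48 hours, read a diluted OD, spin at 3,000 g for five minutes, and assay by multichannel, ideally as initial rates in a plate reader. Normalize to each block's parent wells.

Before committing, compare old and new routines using the parent and a few known variants, aiming for 10 to 15% variation with the ranking preserved. Assay one pooled supernatant repeatedly too, since scatter there points to the assay. Then screen in duplicate and retest the top tenth with four replicates.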